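You would think that if you inhibited a protease and its product stayed on the blot, you had picked the wrong protease. But on endothelial cells in serum, plasmin and another enzyme both shorten annexin A2, to almost the same length. Stop either, and the other keeps making your band. A result with two possible makers tells you little about one.

Now take a pharmacology problem.

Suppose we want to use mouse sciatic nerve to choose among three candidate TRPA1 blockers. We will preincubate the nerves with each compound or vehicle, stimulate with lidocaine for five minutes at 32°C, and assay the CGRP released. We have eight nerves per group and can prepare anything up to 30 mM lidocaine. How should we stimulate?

Again we are shutting one door and counting everyone who gets outside, so another exit would make the door seem irrelevant. TRPA1 is our plasmin, and CGRP is our band. At 30 mM, the other exit opens: release that needs neither TRPA1 nor TRPV1, fed partly by internal calcium stores. Normal release falls too, and even knockouts look like wild types. We could throw away our best blocker.

With annexin you inhibit both enzymes, but here you can avoid starting the second process. Use 10 mM, where losing either channel removes over 90% of release. Set the pH to 7.4, stimulate each nerve only once, subtract its baseline, and compare each compound with vehicle.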